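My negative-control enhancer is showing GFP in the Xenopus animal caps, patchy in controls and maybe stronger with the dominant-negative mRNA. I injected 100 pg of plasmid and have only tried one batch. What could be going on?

My best bet is ordinary background from injected plasmid. In Xenopus it is inherited mosaically, and cells that get many copies can express from the minimal promoter alone. At 100 pg, patchy GFP is unsurprising, and I wouldn't trust a possible increase from one batch.

Next time, try 10, 25 and 50 pg, comparing your negative enhancer with the enhancerless vector and a positive enhancer. Coinject a red lineage tracer and balance total RNA with something neutral, such as lacZ. Score 15 to 20 caps per condition at the same stage and exposure, and choose the lowest dose that gives a clear positive. Include uninjected caps, because yolk and dying cells autofluoresce, usually in both channels.

If the empty vector glows equally, the promoter or backbone is leaky, so change it if lowering the dose fails. If only your negative enhancer glows, verify the plasmid by sequencing, then consider that it may be active in ectoderm and choose another.

Should the dominant-negative effect hold across three females, check whether it also raises the empty vector, which would suggest a general effect. A dark vector can't rule that out, so also test an unrelated enhancer with measurable signal. Firefly luciferase normalized to Renilla in pooled caps will measure this better than patchy GFP. If background still swamps the signal, move to integrated reporters using I-SceI transgenesis.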